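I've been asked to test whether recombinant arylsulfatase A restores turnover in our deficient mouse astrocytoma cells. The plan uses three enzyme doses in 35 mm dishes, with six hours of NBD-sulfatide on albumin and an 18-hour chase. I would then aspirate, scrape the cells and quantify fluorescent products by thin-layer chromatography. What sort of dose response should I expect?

I would be describing everything the cells made from whatever is left after aspirating. That works only if staying behind is unrelated to what I'm measuring. Otherwise the total falls, and the best performers may lose most. Root microbiologists meet this when they rinse seedlings before counting bacteria: thick biofilms shear off, and excellent colonizers look ordinary.

My rinse is the removal of the chase medium. The analogy can't tell me what is in there, but NBD-sulfatide's labeled products are known to leave the cells for the most part. Untreated cells have almost none to lose, while rescued cells have plenty. So I expect a misleadingly shallow curve, and I might reject a dose that works.

I'll measure turnover in the chase medium: pass it over conditioned C18, wash with 4 mM HCl, elute with chloroform/methanol (1:1), dry, and run beside standards. The lowest dose also needs good loading. Sulfatide is anionic and can be delivered like DNA, with FuGENE HD giving three to four times albumin's uptake in this line. For each dish I'll dissolve 5 nmol in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add that to the medium.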